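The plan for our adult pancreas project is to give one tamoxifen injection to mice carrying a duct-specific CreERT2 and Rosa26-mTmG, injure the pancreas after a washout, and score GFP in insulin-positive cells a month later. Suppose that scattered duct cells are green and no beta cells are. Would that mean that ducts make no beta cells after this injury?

It would mean only that a contribution was not detected, since sparse labeling can hide a real fate. In embryonic lung, Wnt2-CreERT2 induced at E8.5 typically labels over tenfold more cells with R26R-EYFP than with mTmG. The size and direction of any gap could differ in pancreas, so treat this as a risk to check. First search thick, insulin-stained slices by confocal microscopy. If they remain empty, compare total and beta-cell labeling between mTmG and EYFP littermates, with uninduced controls for leak. Keep the exclusion out of the paper until that comparison is done.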